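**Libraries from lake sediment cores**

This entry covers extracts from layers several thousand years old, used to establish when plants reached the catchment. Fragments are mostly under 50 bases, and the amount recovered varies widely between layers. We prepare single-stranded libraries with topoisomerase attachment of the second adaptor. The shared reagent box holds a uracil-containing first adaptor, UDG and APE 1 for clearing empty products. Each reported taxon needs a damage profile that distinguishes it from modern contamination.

The detail to notice is that topoisomerase joins the second adaptor to the original, damaged strand. Its copy remains unfinished until fill-in. UDG and APE 1 added before then cut at the sediment DNA's own uracils, so prior copying does not secure the damage record. The 3′ C-to-T rise may disappear while the 5′ rise inexplicably persists. Do not use the shared reagents for these cores.

1. **Use a first adaptor with dSpacer in place of the uracil near its 5′ end.** This stable abasic analogue suppresses dimers, which cannot be separated from such short inserts by size.
2. **Specify a short, 5′-phosphorylated, HPLC-purified oligo.** Topoisomerase probably makes dimers from unphosphorylated impurities.
3. **Ligate, copy with Taq, attach the second adaptor and purify.** Taq tolerates uracil and so records the deaminated positions.
4. **Leave out UDG and APE 1.** Omitting UDG is what preserves the signal. APE 1 is said to be dispensable with dSpacer, for unknown reasons, so inspect a blank for dimers.
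5. **Hold the PCR mix at 72°C for five minutes before denaturation.** This fills the nick. Then amplify with a uracil-tolerant polymerase.
6. **Titrate the input.** The spacer is less effective than digestion when DNA is very scarce, and a dilution series shows which layers are at risk.
7. **Plot each read end separately after shallow sequencing.** Both should show rising C-to-T, whereas 3′ G-to-A is a feature of double-stranded preparations. Yield, insert size and mapping rate cannot replace this check, because they can stay normal when the signal is lost.
8. **Remake any digested library showing only 5′ damage.** Use the same extract without UDG before rejecting a taxon.

This guidance rests on limited experience with one chemistry. A protocol that gives the copy both adaptors before digestion might be safe, but compare treated and untreated aliquots before adopting it.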